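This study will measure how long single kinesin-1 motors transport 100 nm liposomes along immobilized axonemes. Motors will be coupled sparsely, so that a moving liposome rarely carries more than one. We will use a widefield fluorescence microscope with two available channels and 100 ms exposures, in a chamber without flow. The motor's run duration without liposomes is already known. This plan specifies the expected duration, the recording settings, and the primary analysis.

Conventional planning would adopt the bare-motor duration because liposome drag is negligible. That overlooks slow diffusion, which can hold a detached motor nearby until it rebinds, joining runs within a single exposure.

We will provisionally expect durations 1.5 times as long. This allowance is borrowed from kinesin-1 with kilobase DNA, where support is limited and rebinding unconfirmed. Recording time, illumination, and axoneme length will accommodate the tail of a doubled mean.

Motors and liposomes will carry different colors. The primary analysis will compare colocalized runs with motor-only runs from the same movies, since pooling would mask a difference. We will fit both with one minimum duration and bootstrap the ratio of means, R.

Assuming brief gaps and unchanged intrinsic detachment, 1 − 1/R will estimate the fraction of escapes converted into rebinding. An exponential distribution will not count as evidence against merging.

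Controls will check for equal velocity, no binding by motorless liposomes, and a smaller R at higher salt. We will not extend R to tensioned tethers, whose recoil reveals detachments as slips.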